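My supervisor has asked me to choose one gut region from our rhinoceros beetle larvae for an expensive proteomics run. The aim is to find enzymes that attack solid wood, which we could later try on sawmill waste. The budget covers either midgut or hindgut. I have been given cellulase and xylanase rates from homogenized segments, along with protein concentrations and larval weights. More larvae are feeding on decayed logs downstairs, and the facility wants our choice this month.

Most people would sort the spreadsheet by activity and send off the top region. But those rates combine gut contents with gut wall. Midgut wall enzymes lie outside the peritrophic membrane and probably finish off soluble fragments. They can account for most of that region's activity, so I could spend our budget on proteins that never meet solid wood. Dividing by protein or weight would not reveal this.

I need fresh dissections before choosing. I will open each segment and the midgut's membrane in cold buffer at the local pH, rinse out the contents without scraping, and homogenize contents and wall separately. I will assay both the supernatant and a mild detergent extract of each pellet, because wood particles can hold about half a compartment's luminal activity. After scaling to full extract volumes and body mass, I will add the extracts, sum the hindgut compartments, and choose by luminal total.

The hindgut will not necessarily win. Evidence for reversed rankings is slim, and some insects keep most midgut cellulase in the lumen, so our own split must decide.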